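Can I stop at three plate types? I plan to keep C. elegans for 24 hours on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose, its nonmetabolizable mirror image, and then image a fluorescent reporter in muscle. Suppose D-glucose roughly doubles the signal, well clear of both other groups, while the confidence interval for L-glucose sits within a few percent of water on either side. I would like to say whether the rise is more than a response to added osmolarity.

Best answer: People usually let L-glucose stand for the osmotic part of a glucose treatment, which goes wrong when L-glucose has an effect of its own. That happens in the BAG sensory neurons of C. elegans. A day on either glucose at 40 mM lowers a reporter for the insulin-like gene ins-1, while equimolar sorbitol does not. So whenever L-glucose moves a readout, you need water, both glucoses and sorbitol side by side before calling the change osmotic.

In the outcome you describe, though, L-glucose matches water. Your interval is narrow enough to exclude anything approaching the D-glucose effect, which tells you much more than a nonsignificant test would. Those worms received the same added osmolarity as the D-glucose worms and their signal stayed put. There is no L-glucose response to misread.

Report all three pairwise differences with their confidence intervals. If they come out as you suppose, stop at three plate types and conclude that osmolarity does not explain this reporter's rise at 40 mM.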